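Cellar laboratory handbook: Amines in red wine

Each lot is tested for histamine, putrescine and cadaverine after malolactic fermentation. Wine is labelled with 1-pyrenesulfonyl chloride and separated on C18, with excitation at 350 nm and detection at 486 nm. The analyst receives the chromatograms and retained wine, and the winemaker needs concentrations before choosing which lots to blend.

The detail that matters is the pairing of histamine with this pyrene label. Even complete labelling can yield three well separated, excimer-emitting histamine products of identical, doubly labelled mass. The linear amines yield one each.

1. Inject each labelled amine alone and a reagent blank, viewing the full gradient. Evidence for the splitting is thin, so establish your own peak count.

2. Mark every histamine peak that rises with dose, emits as an excimer and is missing from the blank. The early ones are easily mistaken for wine constituents.

3. Separate cadaverine from the histamine product just behind it to a resolution of 1.5 or better, because overlap exaggerates cadaverine.

4. Total the marked areas in calibrants and wines alike. Any single peak holds only part of the signal, and that fraction may vary.

5. Compare slopes in spiked wine and solvent, since matrix can alter the response. If they differ, make standard additions before sample preparation and divide intercept by slope.

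6. Measure recovery with separate spikes to reveal any remaining loss.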